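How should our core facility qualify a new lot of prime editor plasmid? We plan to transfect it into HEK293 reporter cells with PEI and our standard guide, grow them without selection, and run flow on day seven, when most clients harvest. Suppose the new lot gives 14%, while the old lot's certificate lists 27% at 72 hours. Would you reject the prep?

Your two numbers come from different days after transfection, so they can't tell you whether the lots differ. With transient delivery and no selection, HEK293 reporter cultures lose a considerable part of their edited fraction after 72 hours, and PEI is a particular offender. A perfectly good prep will show this. The edit itself is inherited, and corrected cells grow at the normal pace once sorted and recovered. Toxic delivery is the probable explanation, though temporary harm from editor expression or nicking is also possible.

Run a retained aliquot of the old lot beside the new one, in replicate, with the same cells, guide and DNA amounts. Replace PEI with Lipofectamine LTX, TransIT-LT1 or FuGENE 6 for both. You'll get more editing and a milder decline, but still a decline.

Read both lots at 72 hours and on day seven, comparing them only within a day. Print the reagent and reading day on the certificate, and give clients the day-seven figure as their expected yield. Accept or reject the prep on that side-by-side run.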